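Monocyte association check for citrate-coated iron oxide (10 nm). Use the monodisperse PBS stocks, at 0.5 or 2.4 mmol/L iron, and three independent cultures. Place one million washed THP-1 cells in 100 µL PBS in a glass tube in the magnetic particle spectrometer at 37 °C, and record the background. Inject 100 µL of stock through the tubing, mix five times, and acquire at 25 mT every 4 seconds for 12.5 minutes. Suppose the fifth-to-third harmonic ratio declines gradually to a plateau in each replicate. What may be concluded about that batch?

We can start with what the ratio senses. It is largely independent of iron concentration and changes when the particles' magnetic response changes, as happens when they bind and crowd together at a cell surface. So we ask whether anything besides the cells could do that.

PBS is the first candidate, because salt screens citrate's charge and phosphate can displace citrate from iron oxide. That would matter if we were injecting from water, but our stocks are already monodisperse in PBS. Injection only dilutes them twofold in the same buffer, and washing has removed most of the medium's protein and calcium. Glass is negatively charged, like the particles, and loss in the tubing would mainly reduce amplitude. Five mixing strokes are unlikely to destabilise such a suspension.

Next, could the field cluster them? For 10 nm cores, the magnetic attraction at contact is roughly the thermal energy or less, whereas lasting chains need several times that. Aligning the moments at 25 mT therefore shouldn't hold them together against citrate's repulsion, and heating is negligible at these iron concentrations.

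Finally, a cooler stock will warm after injection. Mixing equal volumes at room temperature and 37 °C leaves us roughly 8 degrees short, under 3% in absolute temperature. That could cause a small shift in the first minute or so, but it is a poor explanation for a decline developing over several minutes. Injecting stock into cell-free PBS would show the size of all these background effects together, and we would expect a nearly flat trace.

We can reasonably conclude that this batch associates with THP-1 monocytes within minutes in PBS, with the magnetic change reaching a steady level. Surface binding and local clustering are the likeliest explanation. The trace alone doesn't establish internalisation, the amount of iron per cell or behaviour in serum.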